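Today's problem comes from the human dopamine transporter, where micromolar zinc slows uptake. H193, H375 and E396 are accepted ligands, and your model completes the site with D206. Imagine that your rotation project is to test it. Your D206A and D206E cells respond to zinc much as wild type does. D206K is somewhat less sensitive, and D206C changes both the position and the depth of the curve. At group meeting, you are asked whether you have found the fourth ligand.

Your answer should be, "Probably not." D206A takes away the group that supposedly holds zinc, and inhibition carries on. That alone is not decisive, because the remaining ligands might cope. But you cannot explain it away by pointing to D206K and D206C. Lysine's charge reaches beyond its neighbours, and cysteine can offer zinc a partner it never had. Those curves tell you what the replacements do, without establishing what aspartate did.

What would you do next? Open the zinc-bound cryo-EM structure and measure from the metal to the carboxylate oxygens of D206. Repeat for the rival candidate, D191. A direct bond needs roughly 2 to 2.5 Å. That structure represents one inhibitor-bound, outward-open state, but it deserves more trust than a modelled loop.

Then compare D191A with D206A at the bench. Confirm that both reach the surface and transport, and titrate from below micromolar up to millimolar zinc, with wild-type and essential-ligand mutant controls. Compare the potency and extent of high-affinity inhibition. Labs still differ on this ligand, which is why you should make these checks yourself.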